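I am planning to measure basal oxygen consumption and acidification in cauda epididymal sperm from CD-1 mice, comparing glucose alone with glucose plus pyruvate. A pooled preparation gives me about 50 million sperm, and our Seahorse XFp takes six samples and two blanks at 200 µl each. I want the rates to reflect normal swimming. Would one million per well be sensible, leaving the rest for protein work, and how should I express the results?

You will need nearly the whole preparation. Put eight million sperm in each of six uncoated wells. Only 2 µl is enclosed during a reading, so 99% of swimming cells go unmeasured. One million suits attached sperm, but in suspension it leaves just 10,000 contributing.

Although 40 million per ml sounds like a recipe for hypoxia, oxygen recovers between readings, and basal rates should hold for roughly 50 minutes.

Dispense 80 µl of a 100 × 10⁶/ml stock with wide-bore tips. Spin at 1,300 × g for one minute in each orientation, remove the supernatant, and resuspend in 200 µl of modified Tyrode's containing your substrates (pH 7.4, 37°C, with NaCl replacing HEPES and bicarbonate). Equilibrate for 12 minutes, then repeatedly mix for two minutes, wait for one and measure for three. Average cycles three to six.

Finally, count 10 µl from each mixed well and divide its rates by (sperm per µl × 2 µl). Support for this load comes from just one strain, so check for full oxygen rebound, drift and settling in yours.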